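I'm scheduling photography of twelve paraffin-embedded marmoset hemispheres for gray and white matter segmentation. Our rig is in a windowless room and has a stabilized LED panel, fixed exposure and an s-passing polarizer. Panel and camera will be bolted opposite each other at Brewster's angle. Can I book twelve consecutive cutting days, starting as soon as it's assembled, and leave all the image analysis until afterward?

Brightness drift between days should be minor with a stabilized lamp and no daylight.

What affects your calendar is that you are committing irreplaceable surfaces to a view chosen for its strong reflection. Reflected glare probably records surface workmanship at the expense of the fainter light that identifies a material. On paraffin brain blocks, exact Brewster alignment gives images dominated by blade tracks, with gray and white matter hard to separate. You could finish all twelve hemispheres before learning that they segment poorly, with no faces left to photograph again.

Book a tuning session first, and leave the panel unbolted. Expose a face with both tissues, keep the camera and polarizer where they are, and raise the panel a few degrees, angled down at the wax. Compare several heights, since no single offset is established. You want the best anatomy you can get before buried tissue becomes visible, so expect to keep some tracks. Then bolt it down and label the tissues anatomically, as the move can invert their brightness. Segment a short trial stack, check its side views for smearing through depth, and confirm the twelve days once it passes.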